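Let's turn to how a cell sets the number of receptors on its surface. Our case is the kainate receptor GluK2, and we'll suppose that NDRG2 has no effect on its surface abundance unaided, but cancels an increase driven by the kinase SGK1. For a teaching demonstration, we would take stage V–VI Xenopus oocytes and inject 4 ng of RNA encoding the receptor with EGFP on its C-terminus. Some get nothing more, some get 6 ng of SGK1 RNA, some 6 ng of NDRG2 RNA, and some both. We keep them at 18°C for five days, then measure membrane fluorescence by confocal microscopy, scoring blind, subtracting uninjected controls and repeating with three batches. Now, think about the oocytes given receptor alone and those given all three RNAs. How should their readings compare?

Let's put the four groups on the board and set receptor alone to 100%. On our supposition, NDRG2 leaves that value where it is, SGK1 raises it, and adding NDRG2 to SGK1 removes the rise. Before we accept that prediction, we should ask whether the experiment adds anything of its own.

One candidate is competition for translation. Our receptor-only oocytes receive 4 ng of RNA, while the triple group receives 16 ng, and an oocyte's capacity to make protein is finite. To spoil the comparison, the extra RNA would have to reduce receptor production by more than the scatter between oocytes, perhaps a quarter as a rough figure. But 16 ng is an ordinary load for co-expression, the receptor dose is constant, and both added proteins are cytosolic, so they don't compete for entry into the secretory pathway. A small dip is possible, but we have little reason to expect a large one. The NDRG2-only group also gives us a partial check, since it carries 10 ng in total and should show no change.

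We might also ask whether fluorescence at the rim really means surface receptor. Confocal imaging cannot separate the plasma membrane from vesicles just beneath it, and subtracting uninjected oocytes removes only autofluorescence. That internal pool could shrink the apparent SGK1 effect. To separate our two groups, however, it would have to change substantially while surface abundance stayed the same, and nothing we have supposed suggests that.

So we expect the receptor-only and triple-injected oocytes to give about the same membrane fluorescence. The NDRG2-only group should sit alongside them, with the SGK1-only group higher. That raised SGK1 reading is what lets us interpret the match as cancellation, because it shows there was an increase to cancel.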